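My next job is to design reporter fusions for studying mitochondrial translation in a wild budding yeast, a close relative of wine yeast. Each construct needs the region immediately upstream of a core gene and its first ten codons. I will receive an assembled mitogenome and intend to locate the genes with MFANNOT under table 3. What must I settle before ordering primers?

I need trustworthy starts. With table 3, MFANNOT can choose AUA and misplace a 5′ end. If these mitochondria don't normally initiate at AUA, a fusion built around such a call could omit the real start.

I'll annotate my assembly and the curated Saccharomyces cerevisiae reference under tables 3 and 4, then align the untouched calls with curated homologs. Where table 4 swaps AUA for the conserved AUG, I'll design from its coordinates, translating separately with this yeast's own code. The primer order waits for those alignments.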